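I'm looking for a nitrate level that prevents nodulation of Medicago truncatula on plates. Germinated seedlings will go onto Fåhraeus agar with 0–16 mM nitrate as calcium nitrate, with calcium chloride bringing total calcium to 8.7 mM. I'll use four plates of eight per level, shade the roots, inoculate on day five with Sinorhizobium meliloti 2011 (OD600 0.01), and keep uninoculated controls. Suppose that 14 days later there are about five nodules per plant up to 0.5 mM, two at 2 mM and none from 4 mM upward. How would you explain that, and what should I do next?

This looks like ordinary nitrate suppression of nodulation. Plants with enough mineral nitrogen restrict infection and nodule formation, here partly at 2 mM and completely from 4 mM.

Could the seedlings simply be less fit to nodulate after five days on different media? That would require 4 mM nitrate to damage or severely stunt their roots. It is a normal nutritional concentration, and young seedlings still draw heavily on seed reserves. If anything, the nitrate-fed plants should become more vigorous. Modest changes in root length or branching could shift counts a little, but would not take five nodules per plant to zero across 32 plants. Calcium is matched, and the balancing chloride is highest where nodulation is best, so neither explains the loss.

Next, repeat with 2, 3, 4 and 5 mM alongside a nitrate-free inoculated control, treating plates as replicates and scoring again at 21 days if your experiments will run that long. Nitrate suppression is the explanation, and 5 mM is a sensible working level, just above your lowest fully inhibitory dose.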